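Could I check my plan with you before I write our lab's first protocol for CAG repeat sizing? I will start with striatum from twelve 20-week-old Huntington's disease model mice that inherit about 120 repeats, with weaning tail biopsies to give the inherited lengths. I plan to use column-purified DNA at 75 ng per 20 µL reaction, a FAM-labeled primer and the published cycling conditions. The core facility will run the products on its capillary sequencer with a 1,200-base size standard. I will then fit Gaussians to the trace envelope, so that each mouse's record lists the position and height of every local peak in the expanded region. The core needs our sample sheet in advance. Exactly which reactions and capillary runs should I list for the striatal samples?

Would one PCR and one injection per striatum be enough? For a modal length or an overall expansion index, probably. Your records will list every local peak, however, so I need to ask what could create a small one.

Could column purification distort the distribution? The inherited repeat spans 120 × 3 = 360 bases, far shorter than typical column-purified fragments, so shearing should matter little. The 1,200-base standard also leaves ample room for flanks and expansion.

Could FAM or the repeat itself alter migration? Yes, but smoothly, and tail DNA amplified with the same primers largely shares the shift. Neither should create a local peak.

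Is 75 ng enough to prevent chance bumps? At about 6 pg per diploid genome, it supplies 75,000 ÷ 6 = 12,500 expanded templates, assuming one per cell. That secures the main distribution. But a length representing 0.2% has only 12,500 × 0.002 = 25 templates, with sampling noise of √25 ÷ 25 = 20%. If only some of these long, GC-rich templates copy in the early cycles, the noise grows. The sparse end of the envelope could therefore contain bumps that a Gaussian fit would record as populations.

Would reinjecting expose them? No, because the same product carries the same bumps. Other mice cannot settle it either, since their true peaks may differ. Separate PCRs from the same DNA can, although stutter and the bias toward shorter products will recur in each.

What would I put on the sheet? I would list three independent 75 ng, 20 µL PCRs per striatum, unpooled and each injected once with the size standard. That makes 12 × 3 = 36 reactions and 36 capillary runs, labeled by mouse and replicate, alongside your tails and a no-template control. Fit each trace separately, and record only envelope peaks that recur in all three within about one or two repeats, giving mean position relative to tail and height normalized to total expanded signal.

I am confident the major peaks will reproduce, and I think it fairly likely that some minor ones will not.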